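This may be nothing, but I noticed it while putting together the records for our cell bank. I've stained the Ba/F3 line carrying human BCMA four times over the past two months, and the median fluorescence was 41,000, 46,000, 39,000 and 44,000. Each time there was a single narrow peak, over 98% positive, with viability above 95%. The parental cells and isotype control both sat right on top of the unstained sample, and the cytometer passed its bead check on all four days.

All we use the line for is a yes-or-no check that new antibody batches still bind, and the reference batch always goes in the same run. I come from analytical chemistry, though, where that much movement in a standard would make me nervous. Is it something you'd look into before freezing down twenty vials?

No, I'd go ahead and freeze them. Your four readings average 42,500 with a CV of about 7% and no trend, which is good reproducibility for live cells stained on different days. The beads check the instrument, but antibody pipetting, cell number and growth state all move the median a little. A line losing expression would typically show a steady decline, a broadening peak or a growing negative population, and you have none of those. Running the reference batch alongside also covers the daily variation for your yes-or-no test.

Freeze from one pooled culture in log phase, at around 2 to 5 million cells per vial in your usual freezing medium or 90% FBS with 10% DMSO. Cool at about 1 °C per minute and move them to liquid nitrogen the next day. Test for mycoplasma if you haven't recently, then thaw one vial and stain it after a few days' recovery to confirm the bank. Put those four medians in the record too, as they show the next person what normal looks like.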